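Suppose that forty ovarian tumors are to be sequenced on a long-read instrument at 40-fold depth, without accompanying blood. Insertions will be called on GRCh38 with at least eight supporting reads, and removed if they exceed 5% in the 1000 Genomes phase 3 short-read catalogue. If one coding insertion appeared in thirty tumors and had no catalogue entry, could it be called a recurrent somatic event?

The samples and their reference were surveyed by different methods. Whenever the newer survey can see things that the older one could not, commonplace features look novel, however many individuals the older one included.

Short reads often miss long insertions, especially in repeats. Thirty carriers and no entry is therefore just what a common inherited insertion might produce, and calling it somatic could launch a search for a cancer mechanism that doesn't exist. Even among short-read exome resources, a newer gnomAD release can remove about a quarter more variants, probably reflecting differences in processing and coverage. The size of the effect for these long reads would have to be measured.

The result would establish only that the insertion is frequent in these patients' samples, because absence from a resource does not show rarity. Normalize its representation and search current genome, exome and ancestry-matched local databases, including long-read panels, allowing for slightly different breakpoints. Remove it if any reliable entry exceeds 5%. If it survives, flag it as possibly inherited when more than half its carriers show allele fractions of 40–60%. Call it somatic only after showing that it is absent from the carriers' normal tissue.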